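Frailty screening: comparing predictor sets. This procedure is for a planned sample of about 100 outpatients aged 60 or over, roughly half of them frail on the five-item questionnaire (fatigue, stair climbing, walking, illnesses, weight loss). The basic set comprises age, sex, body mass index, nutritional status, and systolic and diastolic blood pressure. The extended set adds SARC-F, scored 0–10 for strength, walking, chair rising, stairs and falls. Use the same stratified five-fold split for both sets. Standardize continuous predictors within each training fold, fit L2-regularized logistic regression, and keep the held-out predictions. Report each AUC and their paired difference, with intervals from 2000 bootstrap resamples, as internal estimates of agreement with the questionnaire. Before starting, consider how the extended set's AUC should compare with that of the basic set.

The comparison depends mostly on what SARC-F shares with the outcome. Two of its five items, walking and stairs, closely match two of the five frailty items, and strength and chair rising track the same limitations. Someone who reports trouble with stairs on one form will usually report it on the other. The basic set has less direct access to the outcome, although nutritional status may capture weight loss. This overlap could account for much of any gain, and cross-validation will not remove it. That would matter if you claimed to predict frailty independently, but for your stated aim of agreement with the questionnaire, it is a legitimate part of the result.

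The choice of logistic regression could also shape the comparison, since it assumes additive, linear effects on the log-odds. Body mass index and blood pressure may have U-shaped relationships with frailty, so the basic set could be somewhat undersold. To erase the gap, however, those curves or interactions would have to carry about as much information as asking directly about mobility, which is unlikely. Frailty should rise steadily with SARC-F, and AUC depends only on ranking. With about 40 frail patients per training fold, a more flexible model would probably add more variance than signal.

I would expect the extended set to have the clearly higher AUC. As rough estimates, the basic set might reach 0.65 to 0.75 and the extended set 0.80 to 0.90, with a smaller gap if your nutritional measure already asks about mobility and weight loss. Each AUC will be uncertain by roughly 0.1 either way, so the direction is more predictable than the size, and the interval for a modest difference could include zero. Run the procedure as written, and note the shared items when you report the improved agreement.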